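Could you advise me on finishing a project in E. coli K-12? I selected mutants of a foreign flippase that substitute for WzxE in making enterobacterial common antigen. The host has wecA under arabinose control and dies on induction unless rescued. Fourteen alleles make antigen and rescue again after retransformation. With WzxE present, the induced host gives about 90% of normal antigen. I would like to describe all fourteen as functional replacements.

Most people would check a couple and assume the others can handle another 10%. But that gap describes output with efficient WzxE, and does not measure the added burden on a weak mutant. Most could fail at native wecA expression.

Put all fourteen individually at the wzxE locus, keeping its expression signals, in a strain with native wecA and an inducible wzxE copy kept on during construction. Compare colony counts and sizes with and without inducer, including WzxE and unmutated foreign controls. Claim replacement only for alleles that still grow and make antigen once that copy is deleted.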